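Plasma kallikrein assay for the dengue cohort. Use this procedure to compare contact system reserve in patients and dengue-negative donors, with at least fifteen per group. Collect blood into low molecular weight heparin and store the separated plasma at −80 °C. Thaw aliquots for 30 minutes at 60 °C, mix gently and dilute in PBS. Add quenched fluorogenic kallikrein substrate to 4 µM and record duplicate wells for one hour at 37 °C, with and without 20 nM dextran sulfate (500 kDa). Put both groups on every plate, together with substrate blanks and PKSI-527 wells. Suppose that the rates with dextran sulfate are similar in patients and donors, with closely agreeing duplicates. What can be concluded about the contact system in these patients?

Dextran sulfate provides a negatively charged surface on which factor XII activates and converts prekallikrein to kallikrein, with high molecular weight kininogen as a cofactor. The stimulated rate measures reserve only if these proteins remain functional. Could freezing and thawing disturb them? One cycle from −80 °C with a quick thaw at 37 °C generally preserves them well. However, this procedure holds the plasma at 60 °C for 30 minutes, which exceeds ordinary heat inactivation. Prekallikrein is heat labile, and that treatment will destroy most or all of the activatable activity in both groups.

The rates should therefore be close to background, with little increase on adding dextran sulfate and little activity that PKSI-527 can inhibit. Patients and donors would look alike even if the patients' reserve had been badly depleted. Closely agreeing duplicates show only that the measurement is repeatable, and sharing plates cannot recover a difference erased beforehand.

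Nothing can be concluded about the patients' contact system from this similarity, and it should not be reported as preserved reserve. Repeat the assay with unheated aliquots, thawed at 37 °C just until liquid and tested promptly, avoiding time on ice, which can promote cold activation. First confirm that donor plasma gives a strong response to dextran sulfate that PKSI-527 blocks. If the heating was intended to inactivate dengue virus, handle the unheated plasma under appropriate containment instead.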